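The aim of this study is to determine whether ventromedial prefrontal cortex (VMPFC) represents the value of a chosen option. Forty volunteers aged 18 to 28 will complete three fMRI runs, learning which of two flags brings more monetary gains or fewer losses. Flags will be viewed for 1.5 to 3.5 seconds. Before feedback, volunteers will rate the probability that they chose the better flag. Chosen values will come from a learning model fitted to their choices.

**Rationale.** Value and confidence increase together. Among young adults learning from monetary gains and losses, confidence ratings outperform fitted value in predicting VMPFC activity during viewing, so a value-only regression cannot support our claim.

**Model.** We will z-score value and confidence within participant and run. Gain and loss trials will be standardised together, preserving the higher confidence for gains. After inspecting collinearity, we will enter both as modulators of a single flag-viewing regressor, with serial orthogonalisation disabled. A comparison model will omit confidence and be otherwise identical.

**Tests.** Coefficients will be averaged within one VMPFC mask defined independently of these data. Each joint-model coefficient will be tested against zero, and the two will be compared by paired t-test. These tests compare predictors and do not identify the region's computation.

**Decisions.** A significant value coefficient will be reported as a value signal beyond rated confidence. If value is nonsignificant and confidence is stronger, we will report that ratings explain activity better, without rejecting value coding. Any other outcome will prompt further data collection.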